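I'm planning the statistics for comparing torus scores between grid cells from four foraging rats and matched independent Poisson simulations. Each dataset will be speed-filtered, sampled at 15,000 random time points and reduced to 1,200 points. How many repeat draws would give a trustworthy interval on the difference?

Your interval would be conditional on one processing choice shared by dissimilar data. Such choices can favour one side, and repeats preserve the bias. In gait analysis, similarly, one fitting window catches a force curve's plateau but only part of a pressure curve's rise.

Here the random draw favours the simulation, so you'd get a tight interval that underrates the rats. Recorded tori appear in the most active vectors and largely vanish in random ones. Plain Poisson tori do the opposite, probably because shared oscillations are missing.

Use about 20 simulations and draws, but make your main analysis both rules on both datasets, at 15,000 vectors each. Add a simulation with one oscillation modulating all cells, which should follow the recordings' pattern. Report a separate difference and interval for each rule.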